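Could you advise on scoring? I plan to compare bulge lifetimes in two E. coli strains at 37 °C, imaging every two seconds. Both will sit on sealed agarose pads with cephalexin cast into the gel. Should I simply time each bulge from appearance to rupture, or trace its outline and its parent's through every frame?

Simple timing of a fragile protrusion does assume that it stays put. Arriving liquid can shift weakly held material, as when heavy doses of ionic liquid lift a carbon film and leave droplets sitting on the support beneath. In perfusion chambers, flow can detach bulges, which stop growing and persist, probably contributing to longer lifetimes. Those experiments need detachment scores and a flow-only control.

That requires moving liquid, however, and your sealed pads already contain the drug. Neither strain meets a current, so take the simple route. Start the clock at a fixed radius, such as 0.2 μm, stop it at rupture, and compare the strains with bootstrap intervals.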